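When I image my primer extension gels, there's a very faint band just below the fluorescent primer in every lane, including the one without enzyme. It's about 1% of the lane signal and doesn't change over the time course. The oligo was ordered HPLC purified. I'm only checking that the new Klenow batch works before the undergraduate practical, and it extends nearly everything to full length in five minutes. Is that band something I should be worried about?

No. It is almost certainly a trace of primer one nucleotide short, left over from synthesis, and 1% is normal after HPLC purification. Because it appears without enzyme and stays constant, it isn't being made by the Klenow. Nearly complete extension in five minutes means the batch is fine for the practical.

For the class:

- Keep the same primer and reaction conditions, as there is no need to repurify or reorder.
- Include a lane without enzyme so students can see that the band was there from the start.
- Save today's image as a reference for the demonstrators, and aliquot the enzyme so that one tube left on a bench doesn't spoil the whole stock.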